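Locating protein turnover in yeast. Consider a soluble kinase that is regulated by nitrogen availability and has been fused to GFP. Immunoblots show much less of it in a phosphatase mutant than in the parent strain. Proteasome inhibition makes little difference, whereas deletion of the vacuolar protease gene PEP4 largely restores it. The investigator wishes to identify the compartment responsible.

A protein can depend on Pep4 for its disappearance without any sign of entering the vacuole. One untested explanation is that disabling vacuolar proteolysis changes the nutrient signals controlling its stability. Three checks therefore precede any assignment. First, use a vacuolar dye to determine whether the rescued kinase accumulates in the lumen. Second, seek luminal fluorescence and Pep4-dependent free GFP in the protease-competent mutant. Third, compare gel mobility before and after phosphatase treatment, since diminished phosphorylation suggests an upstream change. The first two together support vacuolar degradation, whereas cytoplasmic recovery leaves the compartment unknown.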